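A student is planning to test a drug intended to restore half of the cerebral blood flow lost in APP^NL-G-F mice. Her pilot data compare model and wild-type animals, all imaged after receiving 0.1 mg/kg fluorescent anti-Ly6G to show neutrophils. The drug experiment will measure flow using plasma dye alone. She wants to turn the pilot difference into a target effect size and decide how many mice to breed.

**1. Why might halving the pilot deficit give the wrong target?**

The pilot mice may already be partly rescued. Without depleting neutrophils, the label can raise flow in amyloid mice, probably by reducing adhesion. Wild-types have little stalling to relieve, so equal dosing does not cancel this.

**2. How should she estimate the untreated deficit?**

Evidence at this dose is sparse and laboratories disagree, so she must measure the response herself. She should follow the same regions in age-matched mice of both genotypes, from before injection through the pilot's imaging window, using isotype controls for drift. With pilot deficit d and antibody-evoked fractional rises a in models and w in wild-types, D ≈ 1 − (1 − d)(1 + w)/(1 + a). She should propagate uncertainty and check D against the pre-injection deficit.

**3. How could this change her breeding plan?**

Her target becomes D/2. Suppose d = 0.12, a = 0.10 and w = 0. Then D = 0.20, and the target rises from 6% to 10% of wild-type flow. Sample size scales roughly with 1/effect², so at equal variance she needs a little over a third as many mice.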